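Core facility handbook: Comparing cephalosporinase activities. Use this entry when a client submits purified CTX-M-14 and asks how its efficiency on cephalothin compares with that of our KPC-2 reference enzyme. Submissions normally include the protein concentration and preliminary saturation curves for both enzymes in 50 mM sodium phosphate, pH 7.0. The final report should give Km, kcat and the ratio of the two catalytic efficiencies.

1. Remeasure both enzymes in 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA at pH 7.0. Phosphate is a competitive inhibitor that multiplies Km by 1 + [phosphate]/Ki. Its Ki is about 7 mM for KPC-2 and 40 mM for CTX-M-14, so 50 mM predicts roughly eightfold and twofold inflation. Sharing a buffer therefore does not cancel the error.
2. Keep HEPES dilute, because it also inhibits CTX-M-14 (Ki about 60 mM). Even 10 mM predicts a Km nearly 20% higher.
3. Limit phosphate from stocks to under 0.5 mM, since KPC-2 responds to small amounts.
4. Run replicated curves for each enzyme at several buffer concentrations from 10 to 100 mM. Match pH, and match ionic strength (I = ½Σcz², counterions included) with NaCl, because salt alters rates too.
5. Fit each enzyme's series globally to v = Vmax[S]/(Km(1 + [B]/Ki) + [S]), with [B] as buffer concentration. Single curves look normal despite competition, whereas the series exposes it.
6. Report the efficiency ratio with buffer and salt concentrations, because comparisons require matching conditions.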